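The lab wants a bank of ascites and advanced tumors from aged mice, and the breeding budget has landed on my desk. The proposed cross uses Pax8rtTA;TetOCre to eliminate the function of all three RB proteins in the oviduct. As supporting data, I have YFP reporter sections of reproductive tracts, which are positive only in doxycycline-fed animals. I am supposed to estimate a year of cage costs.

First I will collect thymus from reporters that never received doxycycline and count what proportion of its keratin-stained epithelium expresses YFP. Reproductive tract sections miss this driver's drug-independent activity there, and RB family inactivation can turn that activity into lethal thymic enlargement long before advanced tumors develop. An organ the mutation could damage belongs on my list, whatever the promoter predicts. With little published on this, our own animals must settle it. If they show labeling, I will fund a small treated and untreated pilot of the real cross before any aging colony.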